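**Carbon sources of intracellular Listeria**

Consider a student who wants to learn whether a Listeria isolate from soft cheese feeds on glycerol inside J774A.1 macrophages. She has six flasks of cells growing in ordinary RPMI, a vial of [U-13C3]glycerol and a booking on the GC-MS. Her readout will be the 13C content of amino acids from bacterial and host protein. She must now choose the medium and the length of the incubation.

Amino acids record glycerol use only if the tracer gets through the host cell. In these macrophages, as little as 2.5 mM glucose can leave both partners unlabelled while the culture looks healthy. The student should therefore grow the cells with glucose, wash them at infection, and supply glucose-free RPMI containing 20 mM labelled glycerol and 2 mM glutamine. She should harvest after about six hours, because prolonged withdrawal harms the host. Two blank fractions say nothing about bacterial diet. The glucose effect is thinly documented, but a parallel flask containing glucose will test it.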